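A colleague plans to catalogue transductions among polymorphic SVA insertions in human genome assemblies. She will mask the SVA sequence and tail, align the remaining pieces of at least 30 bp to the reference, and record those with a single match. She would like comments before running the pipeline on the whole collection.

Both filters will remove real events, although the size of the loss is uncertain. Transductions in this material can be as short as 9 bp, and longer ones can match more than one locus.

She should first inspect each insertion against its subfamily consensus, including 500 bp of flank on either side, and retain extra non-poly(A) 3′ sequence within the target-site duplications (TSDs). Short pieces should be aligned to candidate sources and their flanks, where they often match the source's TSD. Candidates must be chosen on the SVA body alone. An equal number of unrelated SVA tails provides the chance match rate, and the cutoff should fall only as far as candidates clearly exceed it.

Pieces with several matches should be mapped in parts and filtered by identity. Any hit followed by poly(A), or enclosed with an SVA in one TSD pair, is ineligible as the origin. Presence in chimpanzee favours a hit, and remaining ties are ambiguous.

I recommend replacing both filters before the run and presenting totals with and without short calls.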